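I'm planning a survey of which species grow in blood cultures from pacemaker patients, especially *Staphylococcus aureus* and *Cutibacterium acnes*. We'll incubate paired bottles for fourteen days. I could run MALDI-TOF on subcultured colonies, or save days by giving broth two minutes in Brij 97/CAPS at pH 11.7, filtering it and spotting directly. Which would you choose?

Your faster route puts a clean-up between the sample and the count. Anything that removes unwanted material can take some of the wanted material along, and unevenly. Rice leaves that are fixed and made transparent can lose the signal of one fluorescent protein while keeping another of similar colour, possibly through poor fixation.

Your two Gram-positive species could differ just as much. The survey would then shortchange the more sensitive one and exaggerate the other's share.

I'd use colonies. That buffer and filter can leave *C. acnes* unidentifiable, thick wall notwithstanding, and often *Neisseria meningitidis* as well. The reported explanation is that they lyse and are lost in filtration. Subculture untreated broth from every positive bottle, including anaerobic plates. Experience varies among labs, so if you still want the shortcut, first seed blood bottles with each species you intend to count. Include *Escherichia coli* as a positive control, and compare direct and colony results species by species.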